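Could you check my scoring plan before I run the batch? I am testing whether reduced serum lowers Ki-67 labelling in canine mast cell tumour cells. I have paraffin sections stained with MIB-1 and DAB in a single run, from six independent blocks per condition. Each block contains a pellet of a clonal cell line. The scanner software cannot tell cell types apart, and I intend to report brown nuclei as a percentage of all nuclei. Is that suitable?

Yes, percent positive suits this experiment. Counting every brown nucleus becomes misleading in excised mast cell tumours, where eosinophils and neutrophils can stain faintly and nonspecifically, and reactive stroma can label as well. Those cells can push an automated score upward. Your pellets come from a clonal line, so they contain neither granulocytes nor stroma, and every nucleus belongs to the population you want to measure.

Outline the well-preserved part of each pellet, avoiding folds and debris. Set one positivity threshold above the background in your negative control and apply it to both conditions. Include pale but definite nuclear labelling, since accepting only the darkest nuclei would discard cycling cells for no gain. Look over several overlays to see that touching nuclei are separated, and count a few fields by hand.

For each block, calculate 100 × positive nuclei / total nuclei. A count per area would partly reflect how tightly the pellet was packed. Compare the conditions with blocks as your replicates, and report the difference with its confidence interval.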